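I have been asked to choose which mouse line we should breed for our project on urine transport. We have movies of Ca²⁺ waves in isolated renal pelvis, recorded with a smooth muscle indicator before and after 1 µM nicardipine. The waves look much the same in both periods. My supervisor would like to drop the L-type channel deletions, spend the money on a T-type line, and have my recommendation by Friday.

A year of breeding would rest on one drug at one concentration. Nicardipine could have left Cav1.3 working, since that L-type subtype is less sensitive to dihydropyridines than Cav1.2. Had we picked 1 µM isradipine, the waves might have vanished and reversed our decision. That would be just as unsafe, because isradipine also inhibits T-type channels.

Before ordering, I need four groups: nicardipine, isradipine, the selective T-type blocker TTA-A2, and time-matched vehicle. I will pilot three mice each, stepping tenfold from 1 nM to 10 µM, with ten minutes of exposure and five of recording per step. I will compare frequency, amplitude, distance travelled and wall movement by animal.

If both dihydropyridines suppress waves below 1 µM, the L-type lines become a priority. If only isradipine does, Cav1.3 and T-type channels both stay on my list. A TTA-A2 effect would justify a T-type line without excluding Cav1.3.

Neither explanation has been tested directly, which is what cell-specific deletions could do. On Friday I will recommend keeping both options open.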